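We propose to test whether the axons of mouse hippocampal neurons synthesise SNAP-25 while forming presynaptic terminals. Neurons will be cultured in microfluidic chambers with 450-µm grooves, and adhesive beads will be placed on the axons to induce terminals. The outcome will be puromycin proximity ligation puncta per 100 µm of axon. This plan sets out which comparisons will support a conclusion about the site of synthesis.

The primary analysis will use only chambers in which puromycin is confined to the axonal compartment. Whole-chamber labelling cannot settle the question on distance and timing alone, since embryonic rat cortical axons acquire Rtn-1C puncta across 750-µm grooves when just their cell bodies receive a 15-minute pulse. Because that effect has yet to be established for SNAP-25 or mouse hippocampal cultures, we will adopt the rat protocol initially and measure crossover ourselves.

Each preparation will supply four sister chambers. The first will receive axonal puromycin at 1.8 µM for 15 minutes, with immediate fixation. The second will receive that pulse after 90 minutes of axonal emetine at 40 nM, defining background. The third will receive it after 24 hours of axon-restricted SNAP-25 siRNA, testing specificity. The fourth will be pulsed only somatically.

Both compartments will be scored. Axonal signal above background in the fourth chamber will be reported as crossover, without assigning a mechanism, and is expected to be lower than in the first. We will conclude that synthesis is local if the first chamber's axons exceed the second's while its cell bodies are virtually unlabelled.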